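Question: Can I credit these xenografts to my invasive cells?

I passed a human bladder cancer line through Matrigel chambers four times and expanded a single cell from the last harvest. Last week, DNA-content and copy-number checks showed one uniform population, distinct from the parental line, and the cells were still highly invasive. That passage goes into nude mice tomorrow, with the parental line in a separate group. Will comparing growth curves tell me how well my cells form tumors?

Best answer: Yes, go ahead. Attribution becomes a problem when an enriched population is injected uncloned, because leftover parental-like cells can produce nearly all the tumor tissue even though the culture stays invasive. In that case you need a marker to compare the inoculum with each lesion. You started from one cell and have just verified its descendants, so there are no leftovers from the enrichment to take over. Inject equal viable cell numbers, compare the curves as planned, and report the result as a property of this clone in nude mice.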